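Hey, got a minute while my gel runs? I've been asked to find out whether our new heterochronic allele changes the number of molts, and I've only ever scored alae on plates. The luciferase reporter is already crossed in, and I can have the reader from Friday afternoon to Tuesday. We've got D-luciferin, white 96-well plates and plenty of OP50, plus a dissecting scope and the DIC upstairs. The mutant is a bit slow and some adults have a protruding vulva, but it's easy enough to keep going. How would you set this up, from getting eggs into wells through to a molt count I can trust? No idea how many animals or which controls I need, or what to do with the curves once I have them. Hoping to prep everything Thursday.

I'd record single animals from egg to adult and count the dips, since worms stop taking up luciferin during each molt. Run about 40 mutants, 40 of the wild-type reporter strain and a few worm-free blanks, interleaving genotypes.

On Thursday, make sure you'll have plenty of well-fed gravid adults, grow OP50, and test the reader program. On Friday, wash the bacteria and resuspend to about OD600 1 in S-basal with 5 µg/ml cholesterol and 100 µM luciferin. Dispense 200 µl per well. Bleach the adults, wash well, and pipette one egg into each, checking drops under the scope first. Seal with clear gas-permeable film and read for 0.5 to 1 second every 10 minutes at 20 °C until Tuesday. Check that the reader can actually hold that temperature.

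Plot each well on a log scale. Hatching gives a sharp rise, and wild type should show four dips lasting roughly two hours each. Score blind, and report how many animals of each genotype had three, four or five. Flag any steep rise replacing a dip, which can mean failed shedding of the pharyngeal cuticle rather than bursting.

On Tuesday, recover the worms, match each to its trace, and check alae, vulva and gonad by DIC. Confirm failed shedding by looking for old cuticle attached at the mouth, and report it separately as an attempted molt. Use the worms from the wells, since the defect may not appear on agar. A slow or burst animal can mimic a missing molt, so count those separately. An extra molt could also fall after Tuesday, so keep some on plates and look for lethargus and shed cuticle. Repeat any difference in two independent runs.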